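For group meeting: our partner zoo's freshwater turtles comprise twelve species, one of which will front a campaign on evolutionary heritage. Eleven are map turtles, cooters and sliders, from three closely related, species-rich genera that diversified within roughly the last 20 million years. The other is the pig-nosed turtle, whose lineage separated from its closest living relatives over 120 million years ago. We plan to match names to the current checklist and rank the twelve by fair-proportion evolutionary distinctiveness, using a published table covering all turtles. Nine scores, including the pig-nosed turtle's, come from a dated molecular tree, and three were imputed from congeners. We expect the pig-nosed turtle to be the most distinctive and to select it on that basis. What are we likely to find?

Your expectation holds if the pig-nosed turtle's long isolation translates into a high score and none of the other eleven can catch up. Fair proportion divides each branch's length equally among its living descendants, then sums each species' shares from root to tip. The pig-nosed turtle is the only living member of its lineage, so it keeps its entire terminal branch. That gives it over 120 million years before any deeper shares are added.

The other eleven can each collect at most about 20 million years from branches within their recent radiation, and usually less. Their older ancestry adds something, but it is widely shared. Even allowing 200 million years of deeper branches divided among only twenty species would add just ten, giving a generous ceiling of around 30 million years. Because your table covers all turtles, those shares also do not depend on which species the zoo happens to keep.

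The three imputed scores are the least directly supported values, but all belong to those young, species-rich genera and are subject to the same ceiling. They could reshuffle the eleven without threatening first place. Dating error would have to close a roughly fourfold gap, and a general stretching or shrinking of the timescale would leave the order unchanged. Your checklist matching deals with synonyms, and even splitting the pig-nosed turtle into two species would leave each with over 60 million years. Finally, the measure fits your purpose, since a campaign on evolutionary heritage concerns how much history a species represents.

You are therefore very likely to find the pig-nosed turtle first by a factor of several, with the map turtles, cooters and sliders clustered far below it in an order that means little. Go ahead with the ranking as planned and select it on that basis.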